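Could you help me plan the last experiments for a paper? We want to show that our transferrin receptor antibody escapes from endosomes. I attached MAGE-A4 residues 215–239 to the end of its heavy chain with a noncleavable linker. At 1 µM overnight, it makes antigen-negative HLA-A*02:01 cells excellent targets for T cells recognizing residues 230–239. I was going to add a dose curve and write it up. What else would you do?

Make a new fusion first. Yours stops at the epitope's final anchor, so it may occupy surface HLA without entering the cell, whatever the linker. A dose curve cannot distinguish that from escape.

Keep your upstream sequence and build versions ending at 246, 252 and 255. Their native tails should block external loading and force a proteasomal cut. I would favor the 13- and 16-residue tails and go no shorter than seven, since shorter ones seem to be removed poorly. Those figures rest on just one epitope and carrier platform, which is why you should compare all three.

Treat targets with 0.2–1 µM for 18 hours at 37 °C, and a parallel set for 3 hours at 4 °C. Advance the most active fusion that gives nothing in the cold.

For the paper, show background with an escape-deficient antibody and receptor-negative HLA-matched cells, and substantial loss with TAP knockout. Then show that proteasome, ERAP1 and ER-to-Golgi inhibitors nearly erase activation but spare peptide-pulsed controls. Use interferon-gamma there, as drug toxicity distorts lysis.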